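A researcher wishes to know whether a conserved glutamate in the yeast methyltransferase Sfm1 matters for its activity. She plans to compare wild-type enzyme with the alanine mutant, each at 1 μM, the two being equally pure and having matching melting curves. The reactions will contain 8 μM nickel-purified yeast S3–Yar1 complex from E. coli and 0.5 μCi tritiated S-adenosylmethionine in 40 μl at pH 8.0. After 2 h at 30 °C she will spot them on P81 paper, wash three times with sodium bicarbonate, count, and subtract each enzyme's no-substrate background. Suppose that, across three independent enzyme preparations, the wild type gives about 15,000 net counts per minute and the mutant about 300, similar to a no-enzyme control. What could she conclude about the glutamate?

P81 paper retains protein without identifying it, so Yar1, included to keep S3 soluble, or a contaminant from nickel purification could contribute counts if methylated. Such an acceptor would have to carry much of the signal to alter the assignment to S3, which is unlikely given that S3 is Sfm1's established substrate. Even then, the transfer would still depend on the glutamate, because both enzymes receive the same complex.

The substrate preparation might also bring in a bacterial methyltransferase or trap labelled donor through the bicarbonate washes. The no-enzyme control limits both effects to about 300 counts, while the no-substrate subtraction accounts for enzyme self-labelling. Finally, the donor is scarce and somewhat unstable at pH 8.0, so the wild-type reaction could slow before two hours. That would understate the difference between the enzymes.

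She can conclude that the glutamate is important for Sfm1 methyltransferase activity under these conditions. Alanine substitution lowers the signal about fiftyfold, to background, and matching purity and melting curves argue against gross misfolding. The mutant has no detectable activity, although fiftyfold is not a measured rate ratio, and the assay does not distinguish a role in catalysis from one in binding the donor or substrate.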